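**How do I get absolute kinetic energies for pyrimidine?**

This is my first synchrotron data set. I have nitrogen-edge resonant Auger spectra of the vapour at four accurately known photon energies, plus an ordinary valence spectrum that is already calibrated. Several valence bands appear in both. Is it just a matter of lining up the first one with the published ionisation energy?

**Best answer:** That works only while its vibrational origin stays identifiable. Core excitation sets nuclei moving, and exciting equivalent nitrogens can activate new modes, so you might align the wrong line.

Choose whichever band best preserves its envelope, however well known the first ionisation energy is. Check by overlaying the isolated bands on your ordinary spectrum, at equal resolution, for all four energies. There is too little evidence to name the winner beforehand.

Give its prominent peak the binding energy of that same feature in your ordinary spectrum, BE_ref. Then shift each whole spectrum until that peak sits at hν − BE_ref.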